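Dear student,

A quick look at a screen for inactivators of the signalling protein TC10 might suggest that none works. But if the cells were detached with trypsin, their activity sensor has already dropped to baseline, and even a good inactivator has nothing left to lower.

Sequencing has a related trap. Tissue taken apart in the cold is often treated as undisturbed, although its cells still transcribe stress genes during the procedure. In both cases, the supposed resting control has already reacted.

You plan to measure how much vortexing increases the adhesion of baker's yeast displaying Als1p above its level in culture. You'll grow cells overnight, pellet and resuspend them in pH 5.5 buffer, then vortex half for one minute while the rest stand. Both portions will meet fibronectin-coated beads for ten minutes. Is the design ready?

Your reference sample is also handled alive, and any response triggered before the split will be hidden in both halves. The standing portion resembles the cold digest: milder treatment, but treatment nonetheless. I suspect it will bind too well, making you underestimate the total increase even if vortexing clearly works.

Als1p needs its own test, but with its relative Als5p, one spin and gentle resuspension alone can raise initial adhesion about 1.7-fold. Grow your cells in medium with 50 mM MES at pH 5.5. In that medium, compare untouched, spun, and spun-then-vortexed samples, in triplicate from two or more cultures. Divide both treated values by the untouched one, and reinstate the buffer exchange only if spinning leaves binding unchanged.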